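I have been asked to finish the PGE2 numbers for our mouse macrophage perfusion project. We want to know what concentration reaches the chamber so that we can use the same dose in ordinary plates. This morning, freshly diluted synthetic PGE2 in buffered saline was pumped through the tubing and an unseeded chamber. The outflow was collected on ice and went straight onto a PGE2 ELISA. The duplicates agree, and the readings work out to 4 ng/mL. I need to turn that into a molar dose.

Since this number will become a dose, I should think about what the antibody could have bound. In supernatants from activated macrophages, a PGE2 ELISA can read high, probably because the cells also release PGD2, thromboxane and other cyclooxygenase products. Findings differ between labs, so with such samples I would check the kit on paired aliquots against liquid chromatography with tandem mass spectrometry, using a deuterated internal standard.

But this chamber was unseeded. The liquid never met cells or serum, and the only prostaglandin added was fresh synthetic PGE2. Nothing in the system could have made those related lipids, so I have no reason to send the samples out. The ELISA is suitable here.

I will make the ordinary checks that the saline blank is clean, the standards behave properly in this buffer, and the diluted samples fall within the working range. Then I can convert directly. Since 1 ng/mL of PGE2 is 2.84 nM, the dose is 4 × 2.84, or about 11 nM. I will use that in the plates.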